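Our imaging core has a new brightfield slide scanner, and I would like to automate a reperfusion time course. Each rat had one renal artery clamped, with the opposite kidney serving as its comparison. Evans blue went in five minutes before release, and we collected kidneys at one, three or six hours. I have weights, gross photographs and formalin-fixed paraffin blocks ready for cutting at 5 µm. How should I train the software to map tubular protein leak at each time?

The usual plan would be to train a classifier on blue pixels, but that would mostly map blood. A scanner uses transmitted light just as an ordinary microscope does, and in thin paraffin sections leaked Evans blue can be invisible while intravascular cells remain vivid. Your curve could follow congestion and miss the leak. Train on an albumin immunostain instead.

1. Cut neighboring sections for immunostaining, controls and unstained scanning. Mix time points within each staining run.
2. After antigen retrieval and a peroxidase quench, leave rabbit monoclonal anti-albumin on overnight at 4 °C, diluted 1:1000 in 10% goat serum. Use peroxidase-linked secondary at 1:400 for 50 minutes, develop in DAB for five minutes and counterstain with hematoxylin for one minute.
3. Tune retrieval and dilution on nonischemic tissue until only vessels and tiny tubular droplets stain lightly. Add dye-injected shams if possible, since the opposite kidney may not be entirely normal.
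4. Scan no-primary and DAB-only sections from clamped kidneys. Hemoglobin can develop DAB, and the software must not learn that as albumin.
5. Label tubules positive for brown luminal contents or diffuse brown cytoplasm. Mask vessels and reject small reabsorption droplets. Check the classifications against blinded manual counts.
6. Export 100 × positive tubules / all tubules for cortex, corticomedullary boundary and medulla, keeping each rat's kidneys paired.
7. Build a separate reperfusion map from the unstained scans. Blue red cells mark incoming blood, and uncolored ones mark blood already present. Engorged blue vessels suggest trapping. Dye-free glomeruli suggest absent reflow and must not be labelled intact.
8. Compare the albumin maps with gross blueness and 100 × kidney weight / body weight.

Evidence that the dye goes unseen is qualitative and narrow, so overlay a few paired scans before processing everything. Each map will show albumin present at harvest, without revealing when it escaped or whether it came through glomerular or peritubular capillaries.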